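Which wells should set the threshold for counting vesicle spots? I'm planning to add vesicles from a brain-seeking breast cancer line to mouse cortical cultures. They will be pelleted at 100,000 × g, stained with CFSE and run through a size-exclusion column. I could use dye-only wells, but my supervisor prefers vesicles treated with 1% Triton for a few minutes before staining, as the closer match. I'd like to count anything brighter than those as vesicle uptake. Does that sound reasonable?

People usually take the detergent sample as zero, but it can be about as bright as the real one. Ultracentrifuged 231-Br vesicles given five minutes in 1% Triton X-100 at 37 °C, then CFSE and size exclusion, still make vesicle-like puncta on cortical cultures, with no clear reduction in fluorescence. That happens even when dye-only and medium controls are low. Your line may or may not follow suit. If it does, your threshold could discard most of your spots. Simply omitting the control would leave you calling them vesicles without evidence.

Here is what I would do.

1. Split a single preparation. Give one half Triton and the other a mock treatment, then label and purify them identically. Dose equal eluate volumes, since matching particle numbers would compensate for the loss you are looking for.

2. Run buffer, dye alone and unconditioned medium taken through the whole procedure. These cover autofluorescence, dye carryover and serum particles. Low readings here do not establish that your spots are vesicles.

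3. Check that the labeled particles have actually gone, which is the step that matters most. Compare the two eluates by particle counting, fluorescence and electron microscopy. Then image both on cells in replicate wells next to dye alone, using the same settings.

4. If the treated half still lights up cells, increase the detergent per particle and go beyond five minutes. I wouldn't count on that working, so put the new sample through step 3 as well.

5. Repeat the check whenever you change the purification, the label or the order of treatment.

If the Triton signal drops to the dye-only level, use it for your threshold. If it stays higher, uptake is still possible, but the identity of the spots remains to be shown. In that case, count against the controls in step 2 and report "cell-associated CFSE-labeled material" until you have traced its source.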